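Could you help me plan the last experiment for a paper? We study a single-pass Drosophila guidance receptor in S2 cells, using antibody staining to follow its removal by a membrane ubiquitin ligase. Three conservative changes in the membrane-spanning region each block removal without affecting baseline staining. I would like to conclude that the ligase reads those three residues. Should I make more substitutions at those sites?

Resistance arises either when a needed side chain is lost or when the new one gets in the way, and conservative changes can do both. Make your next construct a complete replacement instead. Convert the hydrophobic span to polyvaline of unchanged length, sparing its boundary anchors, neighboring regions and cytoplasmic lysines. Verify normal surface levels, then compare removal with wild type. If removal persists, the residues you replaced are unnecessary and your mutants probably interfere. If it fails, you have support for a sequence requirement. Hold that claim until you know.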